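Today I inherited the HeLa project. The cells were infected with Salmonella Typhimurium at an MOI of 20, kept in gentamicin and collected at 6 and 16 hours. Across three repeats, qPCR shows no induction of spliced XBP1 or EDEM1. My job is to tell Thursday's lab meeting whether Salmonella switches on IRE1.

Ordinarily splicing would decide this, but here it can stay flat while phosphorylated IRE1 activates JNK, plausibly because the splicing ligase RTCB drops. Thursday's answer is therefore "undetermined."

I need fresh lysates containing phosphatase inhibitors, beginning at 1 hour and continuing through 4, 8 and 20. My measure is phospho-Ser724 over total IRE1, relative to same-hour mock. A consistent increase earns "active," and splicing gets its own column. RTCB and phospho/total JNK get blotted too, with IRE1 siRNA controls. Since other labs report mixed results, I'll confirm the pattern in our stock before believing it.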